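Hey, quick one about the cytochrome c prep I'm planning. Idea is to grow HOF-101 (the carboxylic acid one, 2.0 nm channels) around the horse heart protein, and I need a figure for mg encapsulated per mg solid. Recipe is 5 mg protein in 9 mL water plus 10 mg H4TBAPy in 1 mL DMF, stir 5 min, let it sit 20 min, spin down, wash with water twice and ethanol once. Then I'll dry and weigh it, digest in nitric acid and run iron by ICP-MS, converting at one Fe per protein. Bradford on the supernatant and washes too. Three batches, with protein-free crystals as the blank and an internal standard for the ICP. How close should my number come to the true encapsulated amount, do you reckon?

Iron is a good handle, since the heme is covalently attached and the framework has no metal. Capturing most of your protein would give roughly 0.3 mg per mg of solid, or about 0.14% iron by weight, which is easy for ICP-MS.

The thing I'd wonder about is protein on the outside. Cytochrome c is positively charged, the crystals carry carboxyl groups, and water washes may not strip it off. But how much could fit there? A packed monolayer is roughly 2 mg per square metre. Assuming rods 0.2–1 µm thick, you'd have roughly 4–20 square metres of outer surface per gram, enough for about 0.01–0.04 mg per mg. The protein is around 3 nm across, so it can't simply diffuse into the 2.0 nm channels and adsorb there either.

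The surface would dominate only if uptake were a few percent by weight or the crystals were exceptionally fine. Here the protein is present while the framework precipitates, and that same attraction favours growth around it, so I'd expect substantial uptake. Your Bradford balance will show that, provided the standards match the DMF content.

Dry to constant weight and your number should be close. At a loading of 0.2–0.3 mg per mg, I'd estimate it runs high by a few percent, up to roughly 20% with thin, fully coated crystals. That's a sound loading figure, so go ahead.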